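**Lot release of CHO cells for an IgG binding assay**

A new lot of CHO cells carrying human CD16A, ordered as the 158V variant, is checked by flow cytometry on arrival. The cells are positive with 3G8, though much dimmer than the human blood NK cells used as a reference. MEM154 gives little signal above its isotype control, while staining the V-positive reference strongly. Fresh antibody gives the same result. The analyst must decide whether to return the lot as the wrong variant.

**Action.** Establish the variant from sequence before rejecting the lot. Obtain the verified construct sequence or, preferably, sequence CD16A cDNA from the cells across residues 48 and 158. Include untransfected CHO cells and a control without reverse transcriptase. Meanwhile, record "CD16A-positive by 3G8; residue 158 undetermined."

**Reason.** MEM154 can stain V transfectants weakly even when 3G8 is clearly positive. This occurs in NK-92, probably because of low receptor density, and dim CHO cells may behave likewise. A bright blood reference shows that the antibody works, but not that it can detect V at this expression level.

**Optional check.** Stain sequence-verified V and F CHO transfectants alongside the lot, matching culture conditions and approximate 3G8 signal. Divide each antibody's geometric mean fluorescence by that of its isotype control. Use MEM154 as supporting evidence only if the controls separate reproducibly.

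**Decision.** Accept the variant identity if the sequence shows V and 3G8 confirms surface expression, even when MEM154 stays weak. Return the lot if it shows F.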